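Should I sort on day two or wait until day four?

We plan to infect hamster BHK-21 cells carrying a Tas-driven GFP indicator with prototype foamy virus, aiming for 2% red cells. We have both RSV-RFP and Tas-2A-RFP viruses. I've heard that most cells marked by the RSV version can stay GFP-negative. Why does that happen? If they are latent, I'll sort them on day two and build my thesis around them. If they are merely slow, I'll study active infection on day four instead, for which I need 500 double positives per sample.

The cause hasn't been worked out. Those cells might hold silent proviruses or defective ones, or the added cassette might weaken or postpone Tas expression. Color on day two cannot separate these possibilities, so it is no basis for a latency project.

What is known is the size of the effect in permissive HT1080 cells. Roughly 10% of RSV-marked cells are green after two days. Most cells marked through Tas-2A are green, since that marker only shows cells already making Tas. Your hamster line needs its own measurement:

1. Infect separate wells with each reporter at low multiplicity.
2. Add 10 μM raltegravir at 24 hours, so that spread cannot pass for late activation.
3. On days two and four, measure the red fraction, f, and the green share of red cells, p.
4. If overlap is low only with the RSV virus, use that p for planning. If it is low with both, deliver Tas separately to test the indicator. If it is high with both, you can collect fewer cells. If it climbs by day four, allow for that delay in your harvest time.
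5. Collect N = k/(f × p) cells for k double positives, working this out for each condition. If p is 0.1, you need 500/(0.02 × 0.1) = 250,000 cells. The relative standard error of p is about sqrt((1 − p)/k), or 4% here.
6. Report RFP titer alongside p, as either one alone can hide part of a treatment's effect.

You would have to show that red-only cells can reactivate before describing them as latent. For now, choose the active-infection project. Count those infections with the Tas-2A virus, use the RSV virus to ask how often its infections produce Tas activity, and let the two-timepoint pilot set your harvest day.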